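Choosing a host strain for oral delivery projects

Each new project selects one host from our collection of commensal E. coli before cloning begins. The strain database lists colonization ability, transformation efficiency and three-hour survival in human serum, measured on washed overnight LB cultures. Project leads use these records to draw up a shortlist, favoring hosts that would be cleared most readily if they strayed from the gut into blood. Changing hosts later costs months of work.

Serum survival is a property of a strain together with its growth history. A host killed after LB can multiply after minimal medium, so the database alone cannot support a ranking.

1. Regrow all contenders and controls from washed starters in LB and in M9 with 0.4% glucose, adding only required supplements. The shift differs among strains and may reorder the list.
2. Match growth phase, wash and assay immediately, because recovery in rich broth may undo the difference.
3. Expose cells to 90% normal and heat-inactivated serum, counting at zero, one and three hours on separate days. The inactivated serum reveals how much killing depends on complement.
4. Rank hosts by their highest CFU(t)/CFU(0) in normal serum across media, preferring the lowest. Do not cap values at one, which would hide replication.
5. Where possible, check finalists using uncultured fecal bacteria from mice colonized with that host alone, especially if the media disagree. Gut cells seem to behave like M9 cultures, but this is known for only a few strains.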